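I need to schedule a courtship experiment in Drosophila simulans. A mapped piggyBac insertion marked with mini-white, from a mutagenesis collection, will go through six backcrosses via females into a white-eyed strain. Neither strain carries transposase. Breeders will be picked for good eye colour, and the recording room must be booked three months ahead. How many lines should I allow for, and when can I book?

People would first ask whether the element might jump, but there's no transposase to move it. What affects my calendar is the assumption that one marker means one locus. Mapping a copy doesn't exclude others, and if others exist, repeated crossing sorts them into different offspring. Selecting for a strong signal may then retain the wrong copy.

A darker passenger insertion could thus displace mine, and every courtship replicate would describe the wrong genotype. In simulans this is only my suspicion. It comes from the melanogaster stock jeb[k05644], where backcrossing separates the intended orange-eyed insertion from a red-eyed one, and both are homozygous lethal.

I'll reserve space for at least three lines, since two insertions could give either one alone or both together. At each generation I'll compare same-age, same-sex flies, set up every shade separately, and test the founders for the transposon–gene junction once they've bred. That should show which lines hold my allele. Positives may need extra generations to shed a second copy, so I'll leave slack, and confirm the booking only when a line gives one pigmented shade and is junction-positive on retesting.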